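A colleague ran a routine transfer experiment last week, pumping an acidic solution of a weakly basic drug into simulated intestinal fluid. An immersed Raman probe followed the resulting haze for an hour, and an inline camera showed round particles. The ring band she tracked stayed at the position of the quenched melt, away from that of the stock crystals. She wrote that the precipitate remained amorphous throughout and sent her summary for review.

The conclusion is premature. Her band counts against the stock crystals alone. Droplets could have become another polymorph with that same band position and outline, leaving both trace and pictures unchanged.

She should repeat the transfer, withdrawing material from the inlet, bulk and sediment at first haze and at intervals through the hour. Each portion needs immediate examination, still wet, by polarized microscopy or X-ray diffraction. The amorphous label is justified only for places and times at which order is undetected and the full spectrum, including the C–H region, agrees with the melt.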